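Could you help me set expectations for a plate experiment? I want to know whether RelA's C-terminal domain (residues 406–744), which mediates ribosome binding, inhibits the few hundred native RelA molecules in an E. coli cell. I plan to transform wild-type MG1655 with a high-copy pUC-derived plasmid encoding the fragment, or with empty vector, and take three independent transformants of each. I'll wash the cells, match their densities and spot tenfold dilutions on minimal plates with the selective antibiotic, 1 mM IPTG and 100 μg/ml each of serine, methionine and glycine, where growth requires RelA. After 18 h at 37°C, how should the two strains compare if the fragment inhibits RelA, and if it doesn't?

Serine, methionine and glycine together cause isoleucine limitation, which cells overcome through RelA-dependent ppGpp synthesis. The simple prediction is therefore that an inhibitory fragment gives poor growth, while an inactive one gives spots matching the vector control. This holds only if the fragment leaves growth otherwise intact.

That condition is doubtful here. A fully induced pUC construct can plausibly make tens of thousands of copies per cell or more. This vastly exceeds native RelA and rivals the ribosome pool, particularly in minimal medium. The fragment contains the domains that bind in and around the ribosomal A site, where elongation factors must deliver aminoacyl-tRNA. A few hundred molecules can occupy only a small fraction of ribosomes, but this many could obstruct translation directly, on top of the burden of making them. Even a severalfold slowing could leave almost nothing visible after 18 h on minimal agar. Empty vector reproduces neither effect, and independent transformants would all share the problem.

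The fragment strain will therefore probably grow much worse than the vector strain whether or not it inhibits RelA, and that result would be uninterpretable. Equal growth would argue against strong inhibition, provided expression was confirmed, but is less likely. To separate the explanations, spot both strains on the same IPTG minimal medium without the three amino acids, and test both plasmids in a ΔrelA strain on that permissive medium. A defect there shows toxicity independent of RelA. Then lower the IPTG or use a low-copy vector until permissive growth is normal, confirming by immunoblot that the fragment still exceeds native RelA. At that level, failure only on the amino acid plates, resembling a ΔrelA control, would support inhibition, ideally confirmed by reduced ppGpp accumulation on starvation. Normal growth would argue against it.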